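Where does the error go when a model isn't allowed to correct it? Biologists estimating growth sometimes lock the branching of a cell family tree and refit only its dates. Growth can come out much too fast, possibly because wrongly placed cells can be accommodated only by crowding divisions near the start.

Spectroscopists studying binding often lock together the NMR relaxation rates of free and bound protein. If the bound rate is much higher, the fit still looks good but reports too little complex. In both, the error moves into whatever was left unlocked.

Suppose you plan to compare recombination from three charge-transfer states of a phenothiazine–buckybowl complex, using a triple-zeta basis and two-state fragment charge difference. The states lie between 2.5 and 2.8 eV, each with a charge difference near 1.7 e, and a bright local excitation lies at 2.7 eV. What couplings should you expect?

Here you lock the number of states, and the coupling responds as growth and bound fraction do. Mixing with omitted states probably corrupts the off-diagonal charge difference. At these gaps, a stray 0.05 e gives about 80 meV. You may therefore see tens of meV where the truth is a few, and name the wrong channel as dominant.

A wide gap does not shield ground-state couplings. One can be overestimated 30- to 100-fold while that of an equally pure state is unaffected. Separation couplings change no more than about threefold. Other labs' findings are mixed, so check directly, and never apply these figures as corrections.

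1. Build the charge-difference matrix over the ground state and all low-lying local and charge-transfer states, including the bright one.
2. Diagonalize it, and sort the eigenvectors into neutral (eigenvalues near 0) and charge-transfer (near ±2) blocks.
3. Transform the Hamiltonian, rediagonalize within blocks, and read the couplings between them.
4. Add higher states until all three recombination couplings stabilize.
5. Compare with the pairwise values, and rank channels using rates from the converged couplings.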